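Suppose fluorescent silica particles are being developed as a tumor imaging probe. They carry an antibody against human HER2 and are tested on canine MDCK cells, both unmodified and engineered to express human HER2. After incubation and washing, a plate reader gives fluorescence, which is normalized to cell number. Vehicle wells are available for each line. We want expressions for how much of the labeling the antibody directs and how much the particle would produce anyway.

Begin with the sources of light. A reading contains a blank A, nonspecific uptake N, uptake O through any canine ortholog the antibody recognizes, and, in engineered cells, uptake H through the human receptor. Treat these as approximately additive, with e and p marking engineered and parental cells.

Subtracting each line's vehicle wells removes A and leaves the unblocked signals:

Ue = H + Oe + Ne

Up = Op + Np

Even if O and N match between lines, Ue − Up yields only H, the gain from adding the human receptor. Moreover, Up equals N only if O is zero, which results from another species cannot establish. Cetuximab illustrates the danger: it fails to bind mouse EGFR, yet hamster cells can show a cetuximab-blockable signal, probably through their ortholog.

We therefore need a condition that removes H and O while sparing N. Give both lines particles plus excess free antibody against the same epitope, added an hour earlier, kept present, and titrated to maximal inhibition. After blank subtraction, the blocked signals are:

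Be = Ne

Bp = Np

It follows that Ue − Be = H + Oe, the receptor-dependent labeling, and that (Ue − Be)/Ue is its fraction. Likewise, Up − Bp = Op, which exposes the ortholog's contribution.

To see when this matters, imagine that O is a hundredth of H and N is a thousandth. Parental subtraction then understates receptor-dependent labeling by only about 1%, but Up overstates nonspecific uptake about tenfold.

Finally, test the assumptions. An isotype antibody must leave U unchanged, and irrelevant-antibody particles should give approximately B. Staining parental cells supports assigning O to the ortholog, while confirmation requires knockdown or knockout. The hamster example lacks that confirmation and predicts nothing about this antibody in dog cells. If Up ≈ Bp ≈ Be, the parental line is an acceptable background after all.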